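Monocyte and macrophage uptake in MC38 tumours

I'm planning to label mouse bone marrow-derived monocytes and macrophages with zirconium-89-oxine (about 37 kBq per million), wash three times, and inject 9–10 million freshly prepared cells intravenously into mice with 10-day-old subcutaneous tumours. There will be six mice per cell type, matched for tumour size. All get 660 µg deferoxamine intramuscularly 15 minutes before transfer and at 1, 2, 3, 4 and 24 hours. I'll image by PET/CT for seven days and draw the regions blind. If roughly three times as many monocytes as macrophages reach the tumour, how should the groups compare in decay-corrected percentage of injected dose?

I'm counting zirconium, so I need to ask whether it stays with the cells that carried it in. Oxine delivers it across the membrane, after which it binds intracellular proteins and is mostly retained while the cell lives. Some transferred cells will die, and their label could add a tumour signal unrelated to homing.

How much would that take? If the true signals were three units and one, an extra unit in each would bring the ratio down to two. Background would therefore have to rival the entire macrophage signal to do even that. Here, three washes remove extracellular label, and deferoxamine captures released zirconium for renal excretion during the first day, when I expect the most cell loss. Later release isn't covered, but it should go mainly to bone, while debris from cells trapped elsewhere should stay largely in liver and spleen. Label from cells dying within the tumour still represents cells that arrived. I'd expect modest blurring, particularly late in the week.

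Could the label itself impair homing? At 37 kBq per million, each cell carries only 0.037 Bq, a low loading for cell tracking. The dose accumulates over days, whereas much of the homing occurs early, so I doubt it would erase a threefold difference.

That low loading means only about 330–370 kBq per mouse. One percent in the tumour would be roughly 3.5 kBq initially and 0.8 kBq on day 7. That is workable with adequately long preclinical scans, although the last points will be noisier.

I expect the monocyte group to show roughly three times the decay-corrected percentage of injected dose in the tumour, clearest once initial lung trapping has subsided, around days one to three. Background may pull the ratio slightly below three, and I'd read late signal as cumulative delivery rather than surviving cell number. The plan can go ahead as written.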